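**Filters that confirm their own assumptions**

Sorting gut bacteria with a fluorescent sugar-binding protein is meant to reveal which species it binds. Analysts commonly remove species undetected in the starting sample. Since sorting can concentrate cells that were too rare to see, real binders are removed too, and binding appears confined to the more abundant organisms.

A second example comes from ciliates, single-celled organisms that excise pieces of their DNA. Software recognizes each piece as one exact deletion. Two pieces separated by a few bases are read as one faulty candidate and rejected, so the catalogue makes close neighbors seem rarer than they are. Both filters produce survivors that flatter the starting assumption.

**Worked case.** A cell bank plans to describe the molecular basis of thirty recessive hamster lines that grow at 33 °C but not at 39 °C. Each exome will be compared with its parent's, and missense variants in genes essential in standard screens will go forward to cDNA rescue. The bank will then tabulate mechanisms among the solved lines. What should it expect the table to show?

The entry requirement already describes a mechanism, so the tally will tend to echo it. Missense changes in essential genes are the abundant bacteria and solitary deletions of this survey. Expect nearly every solved line to suggest a heat-labile protein. Any line that lacks a protein needed only in the heat will sit in the unsolved column, and the bank might declare that class absent. Its true share is unknown.

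Such nulls do exist: mouse cells lacking DIAPH3 can become strongly multinucleated at 39 °C without doing so at 37 °C. The bank should keep truncating variants and never demote a gene for being dispensable at 37 °C. It should rank genes against each line's cellular defect and test both classes. To assign a line to the heat-required class, it should knock out the gene in the parent, recover clones at 33 °C, and compare them at 33, 37 and 39 °C, requiring temperature sensitivity that re-expression reverses.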